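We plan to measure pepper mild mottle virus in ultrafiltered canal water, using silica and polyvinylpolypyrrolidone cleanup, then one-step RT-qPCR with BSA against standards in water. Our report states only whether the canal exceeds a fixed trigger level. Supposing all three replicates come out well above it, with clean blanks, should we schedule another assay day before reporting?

Best answer: Concentrates read against clean standards can be underestimated, because they bring inhibitors along. Blood glutathione assays suffer similarly, probably from leftover extraction solvent. Your extracts may well contain humic material that BSA barely counters. For accurate counts or credible negatives, you would try T4 gene 32 protein at 25 ng/µL and verify it with spikes, since it helps in some labs and not others.

But that interference pushes readings down, and you are asking only whether a level is exceeded. If a suppressed reading clears the trigger, an unsuppressed one would too. Skip the extra day, keep your usual mix, and report the exceedance.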